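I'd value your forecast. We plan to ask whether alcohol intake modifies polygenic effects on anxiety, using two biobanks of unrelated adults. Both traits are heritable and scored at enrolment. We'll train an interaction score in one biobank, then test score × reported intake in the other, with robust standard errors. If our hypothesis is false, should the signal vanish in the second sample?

Consider first that your exposure may be partly a consequence of your outcome. A variable assembled from a consequence can track its source for purely algebraic reasons, and the algebra is the same in every sample.

Should anxiety amplify a genetic tendency g to drink, intake contains g × anxiety. Your scan finds g's variants, and your product approximates g² × anxiety. In that case, expect a positive signal in the second biobank too, apparently confirming a false hypothesis. Robust errors change its uncertainty but leave the bias.

Replace reported intake in the product with an additive polygenic score for intake, while leaving reported intake and both anxiety scores as main effects. Rerun both scans with anxiety as the exposure, and correct for testing each way. Check early that the intake score predicts drinking adequately, since a weak one makes the method unsuitable. If only the reported-intake product is significant, call the result unresolved.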